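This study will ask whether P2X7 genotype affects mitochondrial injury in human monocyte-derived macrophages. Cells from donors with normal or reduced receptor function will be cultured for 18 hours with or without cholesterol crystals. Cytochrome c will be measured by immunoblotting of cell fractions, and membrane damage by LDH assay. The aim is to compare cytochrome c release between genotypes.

We will calculate mitochondrial loss against each donor's untreated cells as 100 × (1 − treated/untreated), using mitochondrial cytochrome c normalized to a stable mitochondrial marker. We will report the genotype difference with its confidence interval.

Cytosolic values will be secondary, because P2X7-dependent export in microvesicles could flatten or invert that difference. This possibility rests on limited microglial evidence, so we will pellet vesicles from every culture's medium and measure their cytochrome c, irrespective of LDH. Unless cytosolic and vesicular gains account for the loss, we will label it net depletion.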